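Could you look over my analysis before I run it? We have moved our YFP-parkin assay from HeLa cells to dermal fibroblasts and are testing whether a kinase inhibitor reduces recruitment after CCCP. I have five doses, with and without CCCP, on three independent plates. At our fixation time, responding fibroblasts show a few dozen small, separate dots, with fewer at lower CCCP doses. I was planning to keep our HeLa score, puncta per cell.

Keep your score. Counting becomes misleading when a new cell type collects parkin into one or two large masses, which an inhibitor can shrink and dim without changing their number. Area and intensity then have to take over. Your fibroblasts make dozens of distinct dots, and a weaker stimulus gives fewer, so number is following recruitment.

Count puncta per cell with the same detection settings throughout, including cells with none. Average within wells, and compare each inhibitor dose with its plate's CCCP-plus-vehicle control, treating the independent plates as your replicates.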